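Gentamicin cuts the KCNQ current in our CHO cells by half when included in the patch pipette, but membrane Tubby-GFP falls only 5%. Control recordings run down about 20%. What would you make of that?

My best bet is that gentamicin is screening some of the PI(4,5)P2, and the channel is more sensitive to that than Tubby is. Allowing for rundown over the same interval, the inhibition is about 38% (0.5/0.8 remaining). I would consider three explanations, in this order:

1. The readouts have different sensitivities. KCNQ2/3 has fairly low apparent PI(4,5)P2 affinity, whereas Tubby can stay bound through partial depletion and may also outcompete gentamicin for the lipid. Calibrate both with graded activation of a voltage-sensitive phosphatase. If a 40% current loss barely moves Tubby, your results agree. Then lower PI(4,5)P2 until labeling is intermediate and compare cells with and without gentamicin. A larger gentamicin effect on Tubby there would support screening, though this may not work with every probe or cell type.
2. The imaging underestimates the change. Gentamicin enters intact cells poorly, so fluorescence must come from the patched cell. Use confocal sections or TIRF with time-matched controls, since dialysis also removes cytosolic probe.
3. Gentamicin blocks the channel directly. Look for voltage-dependent inhibition or altered tail kinetics, and coexpress PIP5K. Extra PI(4,5)P2 should blunt screening but leave pore block largely intact.

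The phosphatase calibration is the most informative next experiment. If it is unavailable, use graded M1 receptor stimulation. Keep a few millimolar MgATP in the pipette to limit rundown, interleave controls, and check that series resistance stays stable. Should the result remain ambiguous, test whether increasing diC8-PI(4,5)P2 overcomes gentamicin in inside-out patches.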